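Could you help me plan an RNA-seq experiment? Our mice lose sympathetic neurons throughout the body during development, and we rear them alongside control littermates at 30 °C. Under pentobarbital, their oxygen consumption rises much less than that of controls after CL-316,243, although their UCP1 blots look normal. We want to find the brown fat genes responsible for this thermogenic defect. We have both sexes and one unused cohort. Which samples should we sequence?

First use the spare cohort to establish whether the fat is defective. CL stimulates adipocytes directly, but they still need extra oxygen. Pentobarbital depresses the heart and lungs, and your mutants probably cannot compensate, so normal fat can look severely impaired. Evidence for this is limited and the mechanism is unconfirmed, but you can check your own line.

1. Weigh the mice and acclimate them, awake and alone, in metabolic cages at 33 °C for 90 minutes.
2. Inject saline to capture the handling response, then allow everyone the same settling interval.
3. Give CL at 1 mg/kg subcutaneously and record for three hours.
4. Subtract settled baseline energy expenditure (EE) from the mean over roughly 40–180 minutes, excluding injection spikes.
5. Fit `induced EE ~ genotype * sex + body mass`, compare genotypes within sex, and check activity.
6. Measure respiration in collagenase-digested brown fat at baseline and after successive CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM). Also measure depot mass and respiratory chain proteins.

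Sequence brown fat if the tissue proves abnormal. Otherwise, any remaining deficit points elsewhere.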